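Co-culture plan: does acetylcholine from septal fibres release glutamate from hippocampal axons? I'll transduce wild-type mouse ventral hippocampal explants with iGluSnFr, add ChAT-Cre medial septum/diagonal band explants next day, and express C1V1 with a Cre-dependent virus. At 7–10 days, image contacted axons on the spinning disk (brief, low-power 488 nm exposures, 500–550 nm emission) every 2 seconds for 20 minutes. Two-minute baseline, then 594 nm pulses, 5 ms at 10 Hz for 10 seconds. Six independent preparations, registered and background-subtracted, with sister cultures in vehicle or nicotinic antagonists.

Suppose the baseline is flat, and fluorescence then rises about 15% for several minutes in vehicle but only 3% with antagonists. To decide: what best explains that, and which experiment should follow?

The most informative feature is that the same illumination gives a 15% rise in vehicle and only 3% with nicotinic antagonists.

Light could in principle mislead you, since C1V1 has some sensitivity at 488 nm and illumination can alter sensor fluorescence. But your imaging exposures are brief and weak, and the baseline is flat. The sensor barely absorbs at 594 nm, the pulses total only half a second of light, and the response outlasts them by minutes. Wild-type hippocampal neurons also lack the Cre needed to express the opsin. Above all, a direct optical or heating artefact should survive nicotinic blockade. It might contribute to the residual 3%, but it cannot reasonably explain the other 12 percentage points.

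A second question is where the glutamate originates, because iGluSnFr reports what reaches the axon surface. Septal cholinergic fibres might co-release some, but direct co-release should largely persist with antagonists and end soon after the train. A more credible qualification is that acetylcholine could excite hippocampal neurons and recruit their firing, as well as acting on the imaged axons. That would change the site of action while leaving your main conclusion intact.

The best explanation is that acetylcholine from septal fibres activates nicotinic receptors and promotes sustained glutamate release from hippocampal axons. The sensor resets quickly, so a signal lasting minutes suggests continuing release, plausibly maintained by presynaptic calcium signalling. Next, I would puff acetylcholine, with atropine present, onto contacted axons in tetrodotoxin and AMPA/NMDA receptor blockers. Compare vehicle with methyllycaconitine for α7 receptors and dihydro-β-erythroidine for β2-containing receptors. Use the puff because tetrodotoxin would also suppress light-evoked firing in the septal fibres. A surviving, antagonist-sensitive rise would support a local presynaptic action and identify the receptor class, with α7 the likeliest driver of the prolonged phase.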